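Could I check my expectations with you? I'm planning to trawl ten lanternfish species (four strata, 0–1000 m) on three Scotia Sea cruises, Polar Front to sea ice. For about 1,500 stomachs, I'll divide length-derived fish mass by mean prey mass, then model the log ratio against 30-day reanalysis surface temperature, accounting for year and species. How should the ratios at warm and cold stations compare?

The ratio depends on how both fish and prey size change along the transect. Cold southern Scotia Sea waters tend to hold larger lanternfish, including Electrona antarctica and Gymnoscopelus species, and larger individuals within several species. Towards the Polar Front, small species such as Krefftichthys anderssoni and younger fish contribute more. The numerator should therefore fall with warming.

Prey size could offset this, since large southern fish take some krill. Cancelling the trend would require mean prey mass to rise southwards by the same factor as fish mass. However, copepods and small euphausiids remain common prey throughout, and small northern fish can eat fairly large copepods. Krill-filled stomachs should add scatter and may weaken the slope, but are unlikely to reverse the average log ratio.

Surface temperature also differs from what fish experience at depths down to 1000 m. To reverse the comparison, though, it would have to rank the stations wrongly. This transect crosses major water masses whose surface temperatures track upper-ocean conditions and plankton communities, and many lanternfish migrate upwards to feed. The thermal contrast is smaller at depth, but a 30-day surface mean remains a reasonable habitat index.

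Predator-to-prey mass ratios should thus be lower at warm stations and higher at cold ones, mainly because fish are smaller in warmer water without a matching decline in prey size. The slope should be reported as an association per degree of surface temperature, since it does not isolate a physiological response to warming.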